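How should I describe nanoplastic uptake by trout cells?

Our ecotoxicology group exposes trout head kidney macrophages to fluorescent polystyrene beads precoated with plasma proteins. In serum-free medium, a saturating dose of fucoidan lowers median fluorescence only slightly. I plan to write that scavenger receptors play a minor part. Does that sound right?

First measure how uncoated beads respond. Fucoidan can increase bare-polymersome uptake in mouse RAW 264.7 macrophages, and a similar effect would shrink your apparent inhibition. Whether that happens with trout cells and polystyrene needs checking.

Run uncoated and coated beads, each with fucoidan and vehicle, on washed cells without serum. For each fish, subtract cell-only backgrounds and compare the two treated/vehicle ratios. If uncoated uptake increases while coated uptake dips, your small decrease may understate recognition of the proteins, although these ratios cannot give the receptors' exact contribution.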